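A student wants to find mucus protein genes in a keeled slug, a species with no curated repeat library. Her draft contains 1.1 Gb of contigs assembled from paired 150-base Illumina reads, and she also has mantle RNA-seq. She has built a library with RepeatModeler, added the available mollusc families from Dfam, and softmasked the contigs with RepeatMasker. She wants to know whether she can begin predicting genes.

**Question 1. When does this workflow leave a large amount of repetitive sequence unmasked?**

It can do so when an assembly contains long satellite arrays missing from the library. RepeatModeler mainly discovers interspersed families, while RepeatMasker's internal tandem search handles short units. Long-read assemblies of poorly studied animals therefore call for running Tandem Repeats Finder on a copy with interspersed repeats hardmasked, then adding those hits to the total and the softmask.

**Question 2. Which detail decides whether that concern applies to her?**

Her contigs were built from 150-base reads. Such reads cannot resolve long stretches of nearly identical units, so the assembler collapses them or leaves them out. Whatever long arrays the animal carries, little of their length is in her file, and another search cannot mask absent sequence.

**Question 3. What should she do next?**

She should proceed to gene prediction with her softmasked contigs and RNA-seq. Her methods should name the masking pipeline and, as usual, describe the masked percentage as a property of the assembled contigs.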